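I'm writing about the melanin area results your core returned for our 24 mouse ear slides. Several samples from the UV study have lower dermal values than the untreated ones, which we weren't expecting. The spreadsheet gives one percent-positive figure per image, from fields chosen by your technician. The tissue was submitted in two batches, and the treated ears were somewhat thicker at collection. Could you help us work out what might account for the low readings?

The likeliest explanation is the extra thickness of the treated ears. Percent positive divides melanin area by the tissue area measured, so dermis expanded by swelling or inflammation can read lower even when it holds as much pigment or more. We can test this on the existing slides by measuring dermal thickness and melanin area per millimetre of ear across the full dermal depth. If the deficit disappears, it was dilution, and the per-length figure is the one to use.

The next possibility is which side of the cartilage was imaged. With repeated UVB on one surface, dermal melanin on the shaded side can fall below untreated levels while the exposed side gains, so fields taken there could be correctly reading low. This may not hold for every strain or dose, so we should identify the side in each low image, then compare each side and their per-millimetre sum with untreated ears. Opposite changes with a steady total would indicate an altered distribution.

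There could also be a batch effect, since differences in fixation, section thickness or silver development all shift how much stain passes the threshold. Plotting the values by batch and treatment will show whether the low readings cluster in one submission. If they do, or if treated and untreated ears arrived separately, the fix is to recut both sets and stain them in a single run.

Field selection could contribute in other ways too. Dermal pigment is patchy, and fields may have included different amounts of cartilage or follicles. We should review the threshold overlays for the lowest samples, then scan whole sections and measure each side separately, blinded and with one threshold. Results should be averaged per mouse, as single images can vary widely.

If the exposed side or the total stays low after those checks, there may be a real loss, particularly after a dose that damaged the tissue. A melanocyte stain such as SOX10 or TRP2, with a red chromogen, would help show whether cells have been lost.

Could you send us each sample's mouse ID, group, batch, fixation time and ear thickness, along with the strain, UV schedule, which surface was irradiated and how long after the last dose it was collected? Please keep any remaining tissue too. We'd start with the batch plot and the per-length measurement on each side, since neither needs new sections.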